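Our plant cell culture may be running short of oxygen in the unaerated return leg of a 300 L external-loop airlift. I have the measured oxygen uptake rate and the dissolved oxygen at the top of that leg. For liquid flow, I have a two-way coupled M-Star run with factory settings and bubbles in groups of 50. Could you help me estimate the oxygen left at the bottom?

The natural move is to subtract uptake rate times simulated transit time from the inlet concentration, but that could double the apparent depletion. M-Star has defaulted to square-root force scaling, so groups of 50 push like seven bubbles, roughly halving circulation while kLa hardly shifts.

First rerun with the third-law coupling exponent at 1, making force proportional to bubble count. This should restore individual-bubble velocities at your scale, though industrial models can become unstable. Verify the speed against an ungrouped run and a measured loop time, then do the subtraction with the corrected transit time.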